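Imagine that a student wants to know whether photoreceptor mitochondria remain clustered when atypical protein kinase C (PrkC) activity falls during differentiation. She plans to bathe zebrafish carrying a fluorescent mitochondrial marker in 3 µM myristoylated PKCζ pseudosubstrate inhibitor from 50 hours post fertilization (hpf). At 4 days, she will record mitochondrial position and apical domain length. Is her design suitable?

Photoreceptors begin differentiating at about 52 hpf, and whether an intervention just before then changes their shape depends on the kind of reagent used.

Question 1. When would such a late start be a reason to redesign the experiment?

It would be a concern with caged translation-blocking morpholinos against pard3 or prkci. Activating those at roughly 42 hpf or later produces little or no change at 4 days, although that pattern is only loosely documented and remains unexplained. They are best uncaged at about 30 hpf, at some cost in rods, with protein staining to support any negative finding.

Question 2. Does that concern apply to her reagent?

It does not. Her peptide acts directly on kinase that is already in the cell. Applied from 50 hpf, it reduces the apical fraction of photoreceptor length by about 40% at 4 days. Borrowing an early start from the morpholino schedule would do harm, because the inhibitor kills embryos within hours when given at 24 or 36 hpf.

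Question 3. How should she carry out and judge the experiment?

First, she should raise sibling embryos to 50 hpf and divide them into three groups. One receives the myristoylated inhibitor at 3 µM, one receives matching DMSO, and one receives non-myristoylated peptide. Next, she should follow their health until 4 days, then fix them and section comparable regions of the retina. For each photoreceptor, she divides apical length by total length. The treatment is working if the larvae remain healthy and their apical domains are smaller than those in both control groups. She can then compare mitochondrial position among the groups, knowing that the inhibitor has had its expected effect on shape.

Her timing suits her reagent, so she should proceed from 50 hpf with both controls.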